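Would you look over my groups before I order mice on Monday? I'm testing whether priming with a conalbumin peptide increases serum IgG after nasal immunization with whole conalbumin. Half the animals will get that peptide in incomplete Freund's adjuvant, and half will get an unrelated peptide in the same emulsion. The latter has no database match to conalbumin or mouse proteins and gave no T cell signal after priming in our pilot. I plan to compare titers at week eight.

Add a concurrent adjuvant-only group with identical conalbumin immunizations. A control peptide can pass both your checks and still lower later titers roughly threefold, so your two groups could show a benefit where none exists. Evidence on how often is scant, and the extra group tests your own control.

Compare log10 titers by ANOVA with Tukey intervals. Claim enhancement only if the conalbumin peptide beats both other groups. If it matches adjuvant alone while the unrelated peptide falls below, report control suppression. Treat wide intervals as inconclusive.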